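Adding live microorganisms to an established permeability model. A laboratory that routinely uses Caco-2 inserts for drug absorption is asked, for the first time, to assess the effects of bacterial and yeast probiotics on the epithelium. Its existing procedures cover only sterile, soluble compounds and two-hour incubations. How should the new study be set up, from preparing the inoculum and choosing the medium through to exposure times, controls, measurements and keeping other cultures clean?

Start with a dose and time pilot on your usual 21-day monolayers, because overgrowth and acidification cause most artefacts.

1. Wash fresh cultures twice, calibrate optical density against CFU for each strain, and dose apically at 1, 10 and 100 organisms per cell.
2. Remove antibiotics and antifungals 24 to 48 hours beforehand, and use DMEM with 25 mM HEPES.
3. Test 2, 4, 6, 8 and 24 hours, reducing exposure if pH falls below about 6.5.
4. Include untreated, heat-killed, filtered supernatant, pH-matched and EGTA controls, plus microbes on cell-free inserts.
5. Measure TEER before and after rinsing, Lucifer Yellow flux, pH and CFU in both chambers. Check cell death, avoiding MTT, which microbes also reduce.
6. With live yeast, judge the barrier by flux over at least seven hours, keeping TEER for pre-dose checks and supernatants. Yeast tend to raise TEER nonspecifically for about six hours, which can mimic tightening or mask opening junctions.
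7. Use separate reagents and ideally a separate incubator, handle microbes last, and disinfect with an agent effective against yeast.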